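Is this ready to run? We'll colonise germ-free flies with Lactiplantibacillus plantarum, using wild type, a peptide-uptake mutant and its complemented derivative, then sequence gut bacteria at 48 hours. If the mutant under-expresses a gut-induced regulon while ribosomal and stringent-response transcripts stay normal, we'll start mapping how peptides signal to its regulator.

Most reviewers would ask about secondary mutations, but your complemented strain covers those. My concern is that you're judging synthesis from a single look at abundance, which also depends on removal. In yeast, a chemical mark on new histones can stay level during active deposition, probably because enzymes keep stripping it off. Your level ribosomal signal could mislead in the opposite direction, holding its share of reads in idle cells. You would then map a pathway that isn't there.

Uptake mutants can become generally uninducible with those transcripts unchanged. That evidence comes from macrophages, so check it in flies before mapping. Give mutant and wild type an unrelated inducible reporter, and induce soon after colonisation and at 48 hours, with vehicle controls and viable counts. The early pulse tests whether the inducer arrives. If living mutants then fail late while wild type responds, they are quiescent, and you should claim no specific link.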